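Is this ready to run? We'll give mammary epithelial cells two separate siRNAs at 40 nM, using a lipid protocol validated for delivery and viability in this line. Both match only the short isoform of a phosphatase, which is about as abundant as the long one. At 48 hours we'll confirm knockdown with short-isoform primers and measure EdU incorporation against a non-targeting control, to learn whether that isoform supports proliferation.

Transfection toxicity is what most people would query, but your protocol is already validated for viability in these cells.

I'd look instead at the gap between your claim, which distinguishes two related products, and your check, which sees one. Reducing one product of a gene frequently disturbs the other. Compensation has been proposed as the reason, without proof.

Your primers would give the same reassuring result whether the long isoform rose, fell or stayed put. Reduced EdU labelling could then be pinned on the short isoform when a change in the long one contributed.

An siRNA needs no match to a sibling isoform to shift it reproducibly. The direction varies with the siRNA, and the change is usually smaller than the target's, leaving a skewed ratio. So before starting, add primers for the long isoform and a shared region, and use them on every sample. Expand to four siRNAs if possible, since two can agree on a phenotype that others don't reproduce. Include an all-isoform pool and an independent control transfection, and repeat three times. Then compare EdU labelling with each isoform's level and their ratio, looking for an effect that follows the short isoform whatever the long one does.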